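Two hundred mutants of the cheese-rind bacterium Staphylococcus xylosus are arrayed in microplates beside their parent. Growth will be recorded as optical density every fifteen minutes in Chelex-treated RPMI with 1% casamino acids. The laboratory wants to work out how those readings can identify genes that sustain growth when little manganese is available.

Most people would first restore every metal except manganese. To see what this misses, consider what produces a reading.

Growth requires working metalloenzymes, and many accept either manganese or iron. Suppose a mutant uses manganese wastefully. It falls behind only when too few of those enzymes have a usable cofactor.

Define R = mutant OD / parent OD, blank-corrected and before the plateau. With both metals scarce, R falls below one. If iron fills the gap, R approaches one with or without manganese, and the hit disappears. Just 1 µM iron can suffice. This mechanism is unproven, and masking is documented for only one gene in one species, so test for it.

It follows that you should preculture and screen with manganese, iron and zinc all omitted, adding only 1 mM MgCl₂ and 100 µM CaCl₂. Add each omitted metal separately at 1 µM, and all together. Keep mutants whose low R rises with manganese, even when iron also works.

Because several metals are missing, specificity needs independent evidence. Calprotectin should produce the defect, while its variant unable to bind manganese should not.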